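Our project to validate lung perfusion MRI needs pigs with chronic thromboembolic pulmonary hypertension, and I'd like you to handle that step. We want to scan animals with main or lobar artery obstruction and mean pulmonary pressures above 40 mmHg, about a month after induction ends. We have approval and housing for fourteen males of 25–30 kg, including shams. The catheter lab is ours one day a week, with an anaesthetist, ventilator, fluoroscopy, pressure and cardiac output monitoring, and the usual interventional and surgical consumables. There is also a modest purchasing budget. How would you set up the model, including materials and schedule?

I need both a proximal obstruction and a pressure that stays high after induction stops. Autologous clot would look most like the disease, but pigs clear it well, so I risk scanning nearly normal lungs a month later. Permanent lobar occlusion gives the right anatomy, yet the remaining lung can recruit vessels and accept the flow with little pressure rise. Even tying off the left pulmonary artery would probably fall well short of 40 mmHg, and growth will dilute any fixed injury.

Is there one lasting material that could block most of the large branches, in doses small enough for the right ventricle to tolerate? I can reason out that requirement, but the answer had to be discovered in animals. Long silk strands lodge proximally, probably by tangling, and can leave pressures near 50 mmHg a month later, whereas beads and short pieces tend to undershoot.

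I will cut size 0 silk into 15 cm strands and flush them singly through a long 6 Fr sheath, expecting 15–30 per session. Three weekly sessions will treat left, right and left again, sparing the right cranial lobe. Injection stops when mean pressure exceeds 40, 45 and 50 mmHg respectively, or sooner for falling output, mean systemic pressure below 60 mmHg or complete occlusion. Ten pigs will receive silk and four saline, with catheterization and MRI four weeks afterwards. The evidence is thin and fatal right heart failure remains possible, so two will go first.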